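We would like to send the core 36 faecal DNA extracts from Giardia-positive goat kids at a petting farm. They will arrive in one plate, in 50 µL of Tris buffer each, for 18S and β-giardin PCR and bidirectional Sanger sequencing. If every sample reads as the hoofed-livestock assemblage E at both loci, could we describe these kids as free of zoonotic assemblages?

Thank you for the details. That description assumes that the second test would catch whatever escaped the first. Where tests have a vulnerability in common, their agreement says much less. An antibody that happens to recognise a fluorescent reporter, for example, will appear to confirm it even in cells where it should never be active.

Here, both PCRs might amplify E at the expense of another assemblage. You would get matching reads and declare mixed infections non-zoonotic.

In cats and dogs, these two assays often miss B, probably for that kind of reason, so clean concordance does not exclude zoonotic co-infection. For goats we can only suspect it. We suggest adding glutamate dehydrogenase for all 36, and testing each assay on E DNA mixed with smaller amounts of A or B, which should show what our primers overlook. Count reliable A or B at any locus. Until assays able to reveal both have worked on a sample, report "assemblage E present, zoonotic status undetermined".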